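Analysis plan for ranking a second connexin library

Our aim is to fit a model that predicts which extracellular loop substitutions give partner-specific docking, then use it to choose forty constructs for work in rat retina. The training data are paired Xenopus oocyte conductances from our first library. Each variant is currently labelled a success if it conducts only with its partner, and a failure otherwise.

The labels will be verified before any model is fitted. A variant that conducts against itself in oocytes may be selective in mammalian cells, so the present labels could teach the model to avoid useful substitutions. Evidence for such disagreement is too sparse to supply a correction factor, and some failures may be real.

We will retest all variants that failed through self-coupling, together with the apparent successes. Green and far-red fusions will be expressed in separate HEK293FT populations and co-cultured. Docking will be scored as the percentage of transfected single cells carrying both labels, using about six replicates against self, partner, Cx36 and Cx43. Known incompatible pairs will define background, and trafficking failures will be classed separately.

Dual patch clamp in Cx43/Cx45 knockout cells will settle each label. Success requires partner current and background-level self-current, measured precisely enough to exclude relevant leakage. Untested or inconclusive variants will remain unlabelled.

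The model will then be trained on these mammalian labels. Its forty selections will need the same testing before retinal validation.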